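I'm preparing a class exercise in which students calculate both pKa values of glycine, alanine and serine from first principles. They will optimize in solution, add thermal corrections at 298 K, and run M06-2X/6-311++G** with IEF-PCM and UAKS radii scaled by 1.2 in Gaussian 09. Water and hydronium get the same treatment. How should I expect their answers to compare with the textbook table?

That depends on an approximation which nothing in your exercise calibrates away: the molecule is supposed to fit inside a hole in a featureless solvent. A real wavefunction spills over the edge, and it spills further where negative charge accumulates. If the model accounts for this imperfectly, similar reactions all inherit a similar error.

Here each deprotonation produces a zwitterion or an anion, so expect the answers to miss mostly on one side. For these particular settings that side is known to be the high one, sometimes by about two units, and the spilled density is probably involved. Students could easily blame their conformers, or conclude that a continuum can do no better.

It can do somewhat better if you use D-PCM with explicit compensation for the escaped charge. Have them run the single points with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, adding `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, for every species including water and hydronium. Leave the basis at 6-311++G**. The typical error falls by half a unit to one unit, but switching to D-PCM without the compensation forfeits that gain.

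They should then use pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol and all species at 1 M. In your marking scheme, allow for errors of a little over one unit for carboxyl groups and approaching two for amino groups.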